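A hasty reader blames the transgene when engineered fly larvae respond weakly to single packets of neurotransmitter. But Gal4, the driver protein that switches the transgene on in muscle, can shrink those responses itself, for unknown reasons. Wild-type controls hide this, as does any control that omits the equipment along with the feature being tested.

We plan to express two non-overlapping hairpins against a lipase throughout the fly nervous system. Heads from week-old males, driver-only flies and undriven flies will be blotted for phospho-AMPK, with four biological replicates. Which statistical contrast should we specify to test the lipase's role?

Every available contrast changes the equipment as well as the gene, so it will absorb any effect of the equipment.

| Role | Muscle recording | Head blot |
|---|---|---|
| Feature tested | Transgene | Lipase targeting |
| Accompanying burden | Gal4 | Hairpin expression |
| Inadequate baseline | Wild type | Driver-only or undriven |

The remedies differ, because the driver-only control that serves in muscle still omits the burden here. The lipase could be wrongly declared an AMPK suppressor.

Learn this particular fact: neuronal hairpins can lift head phospho-AMPK roughly two- to threefold without any fly target, probably by activating RNAi machinery. Both lipase hairpins could do so, making their agreement inconclusive.

Add a driven GFP hairpin, matched in background, vector and insertion site, plus two or three unrelated hairpins. Run all on the same gels. Specify each knockdown divided by the GFP-hairpin signal, with its confidence interval, and look for a rise clearly beyond the control hairpins' spread.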